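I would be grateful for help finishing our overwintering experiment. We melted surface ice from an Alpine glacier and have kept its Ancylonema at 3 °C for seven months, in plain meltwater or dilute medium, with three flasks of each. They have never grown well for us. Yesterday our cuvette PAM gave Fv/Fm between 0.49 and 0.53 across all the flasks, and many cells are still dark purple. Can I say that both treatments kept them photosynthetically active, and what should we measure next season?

So far you can say, "Variable fluorescence persisted for seven months, although photosynthetic activity has not been demonstrated." Glacier algae can keep a field-like Fv/Fm through long incubation while losing all measurable electron transport. The ratio concerns the potential of the photosystem II that is left, and never asks it to work under sustained light. Your narrow range shows only that the reading is repeatable.

What you most need is a rapid light curve from every flask.

First, give each aliquot the same dark period, no shorter than five minutes, and take Fv/Fm as (Fm − Fo)/Fm. Then take that aliquot through nine light levels, each lasting 20 seconds. Such dark cells may need around 3,500 µmol photons m⁻² s⁻¹ at the top, but confirm saturation on fresh material when you can.

Next, work out Y = (Fm′ − F)/Fm′ at every level E. Relative electron transport is rETR = 0.5 × Y × E, taking the photosystems to receive equal shares of light. If transport is measurable, fit rETR = E/(aE² + bE + c), whose peak is rETRmax = 1/(b + 2√(ac)). If it is not, skip the fit, test filtered meltwater and an active alga to exclude an instrument fault, and report it as undetectable.

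Then count the pigmented and colourless cells, recording any collapse or chytrid infection. Even a mostly purple population may show no transport, so let the curve decide which flasks you call active.

For flasks without transport, provide favourable conditions and keep running curves for a week or more. Dormant and dead cells cannot be distinguished from a single flat curve, and whether yours would recover is an open question.

Next season, do all this on arrival and at each sampling, weekly to begin with, because transport can decline within weeks while Fv/Fm holds steady. Track rETRmax against its initial value, and compare photophysiology between your media only on dates when transport is measurable.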